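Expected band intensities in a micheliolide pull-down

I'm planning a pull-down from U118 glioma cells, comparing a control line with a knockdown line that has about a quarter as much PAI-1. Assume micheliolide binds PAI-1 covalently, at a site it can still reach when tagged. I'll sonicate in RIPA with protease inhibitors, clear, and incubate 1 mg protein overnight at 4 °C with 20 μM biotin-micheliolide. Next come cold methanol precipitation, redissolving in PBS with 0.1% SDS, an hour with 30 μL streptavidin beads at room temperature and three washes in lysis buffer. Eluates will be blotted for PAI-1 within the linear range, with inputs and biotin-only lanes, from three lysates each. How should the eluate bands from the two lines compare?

Your blot responds to any PAI-1 that survives on the beads, however it got there. At 20 μM, the probe should greatly exceed PAI-1, which is probably nanomolar in the lysate. The same fraction should therefore be labelled in both lines, even if the reaction is incomplete, and the amount labelled will track the amount present.

PAI-1 could also stick to the beads, tag or linker, especially if it redissolves poorly after precipitation. That background would fall with knockdown too, so if there were no drug binding you could still see a similar ratio. To matter here, though, sticking would have to rival covalent capture. Methanol precipitation disrupts noncovalent association with the probe, and SDS and three RIPA washes remove most loosely held protein. Your biotin-only lanes will reveal binding to the beads or biotin. They do not test the linker, but a linker interaction is unlikely to survive that treatment.

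Bead saturation is the other thing that might seem able to flatten the difference. Precipitation removes most free probe, although other labelled proteins will still compete for streptavidin. That competition should be nearly identical in the two lysates, because PAI-1 is a tiny part of the total. Limited capacity would therefore weaken both bands by the same factor and preserve their ratio.

You should see a knockdown eluate band about a quarter as intense as the control band, mirroring the inputs, with little or nothing in the biotin-only lanes. Eluate divided by input should be about equal for the two lines. Elute by boiling in SDS sample buffer, since the covalent adduct is held through biotin and streptavidin. The fourfold drop supports the band's identity as PAI-1, while enrichment over the biotin-only lanes is your evidence for probe-dependent capture.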